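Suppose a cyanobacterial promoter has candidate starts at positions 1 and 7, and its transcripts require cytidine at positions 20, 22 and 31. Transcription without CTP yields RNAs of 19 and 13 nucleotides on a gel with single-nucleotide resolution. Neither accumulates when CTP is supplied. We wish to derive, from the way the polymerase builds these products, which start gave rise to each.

A polymerase deprived of one nucleotide halts just before a position requiring it, though not always the first. Starting at s and halting before p gives length p − s. Two starts therefore yield equal lengths when p₁ − s₁ = p₂ − s₂, meaning that stop spacing equals start spacing. Such a match would call for 5′-end identification.

Here the starts differ by 6, while the stops differ by 2, 9 and 11. Downstream products measure 13, 15 or 24, never 19. Length thus suffices: the 19-mer began at position 1 and the 13-mer at position 7.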